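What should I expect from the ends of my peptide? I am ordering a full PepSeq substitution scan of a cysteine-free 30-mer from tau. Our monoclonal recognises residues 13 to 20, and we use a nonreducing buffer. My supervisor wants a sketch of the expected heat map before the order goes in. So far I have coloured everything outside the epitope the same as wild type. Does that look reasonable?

Colour the cysteine row lower along the whole peptide. A lone cysteine tends to reduce PepSeq enrichment even far from the epitope, so don't predict an avidity boost from dimers. Draw the remaining flanks as patchy, since individual variants can land well above or below wild type with no consistent pattern by amino acid.

Only a few antibodies support this expectation, so check it when your data arrive. The median of flanking cysteine Z divided by wild-type Z gives your penalty. A drop with cysteine alone never establishes a contact.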